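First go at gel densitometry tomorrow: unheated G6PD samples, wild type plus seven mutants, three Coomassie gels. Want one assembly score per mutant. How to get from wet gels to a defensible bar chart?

Assuming SDS running buffer, score slowest dimer/(all dimer bands + monomer). Higher suggests worse: wild type mostly dissociates, while severe mutants can persist as a slow, distorted dimer. This varies between labs and misses milder defects, so check against activity.

Put all eight proteins on every gel, about 2 µg each, with a boiled, reduced control to locate monomer. Use spare lanes for wild-type dilutions to check linearity.

Destain equally, image wet, and save unsaturated 16-bit TIFFs. In Fiji, draw identical lane boxes, plot profiles and integrate peaks using one baseline rule, separating up to three bands near 116 kDa. If tetramer appears, report it separately. On fully native gels, score tetramer fraction instead.

Subtract the wild-type score on the same gel, then plot mean, SD and all three points beside a representative gel. Gels from one preparation are technical replicates, so save significance tests for independent preparations. If SDS is present, say in the legend that you measured SDS-resistant slow dimer.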